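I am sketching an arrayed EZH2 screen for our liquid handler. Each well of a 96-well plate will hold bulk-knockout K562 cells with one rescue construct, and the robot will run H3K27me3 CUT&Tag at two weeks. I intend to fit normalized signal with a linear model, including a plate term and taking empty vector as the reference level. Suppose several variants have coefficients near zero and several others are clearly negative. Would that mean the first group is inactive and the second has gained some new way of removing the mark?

Neither conclusion would follow. Choosing a reference level is still subtracting a baseline, and the robot is still measuring bulk K562 knockouts. In those cells at day 14, empty vector keeps more H3K27me3 CUT&Tag signal than catalytically dead EZH2 Y731F. I should expect an ordinary inactive protein to have a negative coefficient. A variant level with empty vector could have just enough activity to make up the difference.

So the plate map needs to change before the model does.

First, I will give Y731F replicate wells on every plate, alongside wild type and empty vector. The backbone, guide, selection and harvest will be identical, and I will match expression across the rescues.

Second, I will check protein levels and PRC2 assembly for the variants I want to interpret. An unstable protein might resemble empty vector simply because it is barely there, so I will list such variants separately.

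Third, I will convert the fitted signals into activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead), with intervals from independent transductions.

Fourth, I will score empty vector the same way to see how large the gap is on my plates. A well-behaved variant level with Y731F has no detectable activity, while one reliably above it retains some, even if its original coefficient was negative.

Do I need the mechanism? EZH1 might compensate in the empty wells, or the dead protein might suppress surviving EZH2. I could deplete EZH1 in both baselines and confirm the depletion. Closure of the gap would point to EZH1, and persistence to leftover EZH2 or another effect of the dead protein. The scores don't require that experiment.

If the baselines coincide, I will keep my reference level. If empty vector is higher, Y731F becomes the reference and empty vector gets its own row in the results.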